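What does a convincing significance test leave out? I have been reading that a life-extending treatment can appear to slow aging in one cohort but not another, while its overall benefit holds. Probably the curve's parameters offset each other when husbandry changes the timing of deaths.

Tests for slight interbreeding between species are similarly fragile. Using one sequence each, decisive support can depend on which species enter the model, possibly because those sequences blend parental copies. In both fields, confidence is calculated with something influential held still.

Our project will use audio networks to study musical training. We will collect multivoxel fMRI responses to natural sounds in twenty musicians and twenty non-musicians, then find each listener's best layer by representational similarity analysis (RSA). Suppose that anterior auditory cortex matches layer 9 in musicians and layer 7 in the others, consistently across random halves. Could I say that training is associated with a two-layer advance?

All my halves would inherit one matching rule, so their consistency would say nothing about dependence on it. RSA is my version of the chosen species set, and "two layers" is my delicate classification. RSA penalises features that cortex lacks, while regression can weight them away, and their best layers can differ substantially despite excellent replication. My gap might shrink, grow or disappear.

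The lifespan remedy, another cohort, would preserve the very choice in question. I will instead add cross-validated ridge regression on the same scans, and compare agreement between metrics with split-half agreement within each. I will test the group difference separately under both. If only its direction survives, I will report deeper matches in musicians, and attach a metric's name to every layer number.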